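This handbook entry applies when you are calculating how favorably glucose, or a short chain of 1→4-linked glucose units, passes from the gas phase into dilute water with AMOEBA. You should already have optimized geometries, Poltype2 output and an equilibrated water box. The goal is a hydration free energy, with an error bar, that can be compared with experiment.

1. Keep oxygen quadrupoles at full gas-phase strength, with no added hydrogen scaling. The customary 0.6–0.7 multiplier belongs to small alcohols. In glucose it weakens hydrogen bonds at all five hydroxyls, leaving hydration about 4–6 kcal/mol less negative than the usual reference.
2. Check the finished file against the unscaled multipoles, because the reduction may be automatic. Undo a 0.7 multiplier by dividing all affected components by 0.7.
3. Complete the thermodynamic cycle. From the free energy of turning off electrostatics in vacuum, subtract those of turning off electrostatics and van der Waals interactions in water.
4. Run in triplicate, as bootstrap errors are too optimistic.
5. Weight glucose 36% α and 64% β to represent the equilibrium mixture.
6. Look for about 11 glucose–water hydrogen bonds (donor–acceptor distance within 3.5 Å, angle above 145°), since the −25.5 kcal/mol reference is too uncertain to stand alone.
7. Stay below about 0.5 mol/kg, because full quadrupoles make concentrated solutions even more sluggish.
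8. Treat other sugars as untested, and judge both 0.7 and 1.0 against independent data.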